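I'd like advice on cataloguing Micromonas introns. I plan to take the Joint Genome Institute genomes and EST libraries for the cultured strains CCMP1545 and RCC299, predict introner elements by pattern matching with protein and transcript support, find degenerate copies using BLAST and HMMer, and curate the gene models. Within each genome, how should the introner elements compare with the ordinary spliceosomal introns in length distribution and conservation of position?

I picture an introner starting as a copy of a family member, landing in a gene and being spliced from its transcript. It inherits its parent's length but occupies a new position. Ordinary introns have had much longer to drift in length, and many occupy ancestral sites.

What gets lost on the way to my catalogue? Pattern matching favours intact copies, so it could exaggerate their uniformity, while the oldest copies pass as ordinary introns. BLAST and HMMer should recover enough degenerate copies to broaden the tails without erasing the peaks. ESTs miss weakly expressed genes, but protein support and curation limit that loss.

I also wouldn't pool the strains. They are deeply diverged, and CCMP1545's abundant families won't necessarily find RCC299's repeats, so I would search each genome independently.

I expect introners to cluster around family-specific lengths, roughly 100–200 bases for the dominant CCMP1545 families, against a broader distribution for ordinary introns. Their positions should usually be empty in the other strain's orthologues and in Ostreococcus, whereas ordinary intron positions should be shared much more often. The contrast should be clearest in CCMP1545, with far fewer elements to compare in RCC299.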